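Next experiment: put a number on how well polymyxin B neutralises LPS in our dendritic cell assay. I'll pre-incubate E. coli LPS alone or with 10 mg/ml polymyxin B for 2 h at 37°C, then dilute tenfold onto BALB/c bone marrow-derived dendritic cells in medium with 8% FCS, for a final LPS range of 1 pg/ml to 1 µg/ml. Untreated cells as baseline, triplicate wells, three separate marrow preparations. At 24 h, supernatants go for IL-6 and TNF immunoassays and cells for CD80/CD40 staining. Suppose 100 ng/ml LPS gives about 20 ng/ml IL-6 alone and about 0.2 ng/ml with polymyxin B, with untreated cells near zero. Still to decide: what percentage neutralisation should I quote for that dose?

A tenfold dilution leaves 1 mg/ml polymyxin B on the cells, roughly 20 to 100 times the usual 10 to 50 µg/ml. This cationic, membrane-active peptide will probably kill or badly damage dendritic cells at that level over 24 h, even in 8% FCS. Dying cells make little IL-6, so the apparent 99% reduction can't be quoted as neutralisation. The untreated baseline won't expose this, and TNF and CD80/CD40 would be compromised too.

I'll check whether the protocol meant µg/ml, then titrate around 10 µg/ml final, adding a viability stain, polymyxin-only wells and Pam3CSK4 with and without polymyxin. The percentage must come from a concentration that preserves both viability and the Pam3CSK4 response.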